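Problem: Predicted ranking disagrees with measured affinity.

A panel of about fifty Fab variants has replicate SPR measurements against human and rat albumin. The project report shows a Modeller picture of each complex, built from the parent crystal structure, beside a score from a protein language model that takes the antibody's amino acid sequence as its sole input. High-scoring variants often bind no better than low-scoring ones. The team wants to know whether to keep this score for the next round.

Evaluate the score directly against the measurements, and replace it if the ordinary checks below confirm the weak agreement.

When a score is calculated from modeled coordinates, as FoldX or MM-GBSA often is, a poor benchmark may reflect the program that built them. Such a score deserves a trial with a second builder before rejection. This score reads only sequence. The Modeller structures supply the pictures, and rebuilding them in Rosetta would leave every prediction exactly as it is.

1. Confirm that each scored sequence matches the clone that was measured, including the pairing of heavy and light chains.
2. Convert affinities using ΔG = RT ln Kd, with Kd in molar units. Tighter binding gives a more negative value, so check which direction of the score is meant to be favorable.
3. Calculate Pearson and rank correlations for human and rat albumin separately. The score gives an antibody the same value for both targets and cannot explain differences between them.
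4. Check that the assay can resolve the variants. Estimate the error in ΔG from replicates, add fresh Gaussian noise of that size to each of two copies of the data, and correlate the copies many times. If they agree poorly, obtain better measurements or a wider affinity range before judging any predictor.
5. Resample variants with replacement to obtain a confidence interval for each correlation. An interval that includes both useless and useful values calls for more variants.
6. If the measurements are reliable and the whole interval falls below what the project needs, retire the score for this panel. Validate any replacement on variants that played no part in selecting it.

Record the outcome as a limitation of this score for this antibody. No further structural modeling is needed to support that conclusion.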